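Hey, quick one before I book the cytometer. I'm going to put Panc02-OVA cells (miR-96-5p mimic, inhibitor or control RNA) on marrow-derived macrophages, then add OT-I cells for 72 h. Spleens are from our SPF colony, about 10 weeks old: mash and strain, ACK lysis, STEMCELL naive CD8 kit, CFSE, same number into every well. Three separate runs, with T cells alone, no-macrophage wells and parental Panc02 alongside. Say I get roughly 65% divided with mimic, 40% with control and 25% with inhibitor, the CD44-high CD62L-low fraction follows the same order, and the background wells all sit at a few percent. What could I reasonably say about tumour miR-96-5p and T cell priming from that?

Let's imagine we got that ordering and still drew the wrong conclusion. Could we have started with memory cells? They would stay quiet without antigen, so our background wells might miss them. But young SPF OT-I mice have mostly naive CD8 cells, and the kit depletes both CD44-high cells and other lineages. We would need substantial contamination for recall to dominate, whereas roughly a few percent is likely, shared equally across wells. That is a poor explanation for a spread from 25% to 65%.

Could the tumour cells be stimulating OT-I directly? They carry OVA and can present it, but our no-macrophage wells sit at a few percent, so that route alone contributes little. The parental wells likewise tell us that the response needs antigen.

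What we can't see is where the miRNA acts within the coculture. It could change macrophage function, or change how much antigen the tumour cells supply through their growth or death. Either could produce a sizeable effect, but both would be ways for tumour miR-96-5p to influence priming, so this only limits our claim about mechanism.

So we can book the cytometer. If the pattern holds across the three runs, we can say that miR-96-5p in Panc02-OVA cells promotes antigen-specific, macrophage-dependent priming of naive OT-I cells in vitro, measured by division and an activated phenotype. The inhibitor result supports a contribution from endogenous miR-96-5p. We would need further experiments to claim improved cross-presentation specifically, miRNA transfer or better tumour killing.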